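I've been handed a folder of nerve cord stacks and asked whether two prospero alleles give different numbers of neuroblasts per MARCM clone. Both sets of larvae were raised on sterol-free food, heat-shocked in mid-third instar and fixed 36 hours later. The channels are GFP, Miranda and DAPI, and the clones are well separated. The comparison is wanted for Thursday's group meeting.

Can I trust GFP to outline these clones? It becomes unreliable when late-induced prospero neuroblasts spend about a week in larvae that cannot pupariate. Many turn quiescent-like and lose the label while keeping Miranda, so they have to be found by Miranda alone.

These animals were fixed after only 36 hours, though. The clones were young and growing, and that prolonged arrest had no time to develop. I'll outline each clone by GFP as usual, count the Miranda-positive cells inside, and compare the alleles with each larva as one replicate.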